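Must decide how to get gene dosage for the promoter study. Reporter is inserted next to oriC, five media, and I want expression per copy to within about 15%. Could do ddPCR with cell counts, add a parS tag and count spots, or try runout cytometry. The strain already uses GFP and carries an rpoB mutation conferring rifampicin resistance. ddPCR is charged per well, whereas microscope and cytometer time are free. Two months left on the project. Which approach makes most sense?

I'd pay for ddPCR with cell counts. Your rpoB mutation means runout would need chloramphenicol, which can let initiation continue for longer than rifampicin does in sensitive strains. Even with sharp peaks, counts may be roughly a quarter too high, beyond your 15% allowance, and you can't assume one correction fits five media. A parS tag would cost weeks and undercount closely paired origins.

At an OD600 of about 0.15 in steady growth, sample for live GFP measurement, cell counts and ddPCR of the reporter. Three cultures per medium in duplicate need only 30 wells plus controls. Use direct lysates, since extraction losses could exceed your allowance. Divide mean background-subtracted GFP by reporter copies per cell. Pilot your fastest and slowest media this week.

The chloramphenicol bias may not hold everywhere, so if you want free runouts for many more samples, check by ddPCR in each medium that oriC copies per mL rise by less than about 10% during treatment. Otherwise, treat the counts as upper bounds. Check first that your reporter carries no cat marker, then add 200 µg/mL chloramphenicol and 10 µg/mL cephalexin. Shake for four hours (longer in poor media), fix in 70% ethanol and stain with DAPI, using a UV or violet laser to stay clear of GFP. Number the peaks against slow-growing cells with one and two chromosomes. If peaks remain unresolved after two weeks, stay with ddPCR.

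Record doubling times too, because stable GFP accumulates in slower cells. Multiplying GFP per copy by growth rate gives promoter activity.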